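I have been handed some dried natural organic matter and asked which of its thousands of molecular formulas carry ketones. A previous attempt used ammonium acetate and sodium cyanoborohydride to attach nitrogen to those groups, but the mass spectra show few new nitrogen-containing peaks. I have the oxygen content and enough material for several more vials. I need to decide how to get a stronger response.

My instinct is to add more reagent, but this reductive amination can peak at an intermediate dose, and an overdose resembles an underdose. Fivefold above the optimum, I could lose about half the nitrogen-containing signal. I will calculate millimoles of oxygen as milligrams times oxygen fraction divided by 16, then run 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents beside reagent-free controls. The evidence covers one material, so I must find where my own nitrogen-containing signal and extracted nitrogen both peak. For more conversion, I will extend 48 hours to 168, accepting lower carbon recovery.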